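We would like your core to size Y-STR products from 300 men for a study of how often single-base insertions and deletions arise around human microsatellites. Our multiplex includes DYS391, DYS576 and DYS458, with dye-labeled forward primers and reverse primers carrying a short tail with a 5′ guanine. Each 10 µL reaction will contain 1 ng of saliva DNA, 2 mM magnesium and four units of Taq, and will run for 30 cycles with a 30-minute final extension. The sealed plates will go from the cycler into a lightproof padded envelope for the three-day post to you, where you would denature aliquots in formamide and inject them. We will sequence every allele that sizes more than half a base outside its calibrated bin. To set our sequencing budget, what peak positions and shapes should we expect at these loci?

We would ordinarily expect one sharp peak per locus, a base longer than the templated product, because the guanine tail and final extension encourage Taq to add an adenine. Calibrated bins already include that base.

Could anything else mimic a single-base change? Stutter at these tetranucleotide loci sits mainly four bases short, so we can recognise it. Incomplete adenylation would give a peak one base short, but the tail, modest template and long extension argue against that. The envelope protects the dyes, the seals limit evaporation, and DNA easily survives three days.

The bins, though, describe products run promptly or kept cold. Ours will travel warm with magnesium, leftover nucleotides and Taq that survives cycling. We also have 4 units in 10 µL, or 0.4 per µL, against a typical 0.025, so 0.4/0.025 gives sixteen times the usual concentration. Adding a second untemplated base is normally very inefficient, but that much enzyme over three days might do it appreciably. Formamide on arrival would be too late.

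So, as planned, we risk a shoulder or split peak one base above the bin, possibly even a shifted main peak, with the stutter displaced likewise. A true indel should give a clean shift in a rare man, whereas this would recur across samples, perhaps unequally among loci. It could trigger your sequencing rule repeatedly, only for us to find normal alleles.

We should therefore add EDTA to about 10 mM straight after cycling, before posting. Before fixing the budget, we should also compare a few quenched, posted products with aliquots shipped frozen, which will show whether the added salt weakens injection too. We can then be fairly confident of single, in-bin peaks with ordinary stutter, and provisionally budget for a handful to a few dozen alleles, including two-base variants at DYS458 if unbinned. How large the artefact would be without quenching is much less certain.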